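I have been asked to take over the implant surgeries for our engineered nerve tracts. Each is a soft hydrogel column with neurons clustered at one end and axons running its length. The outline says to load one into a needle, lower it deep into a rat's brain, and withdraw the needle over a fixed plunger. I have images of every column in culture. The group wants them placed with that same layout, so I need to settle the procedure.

Brain tissue can push into an open needle on the way down, even through a 420 µm bore, and squash a soft graft lengthwise. My fixed plunger only protects the release. Loading flush with the tip would just trap the column between brain and plunger, so I need the tip closed during descent.

I will take thin polymer tubing that barely slides over the needle, heat-seal one end, and trim the seal to 0.5 mm. Three lengthwise cuts through the seal will vent air and let it tear. In a gel phantom, I will adjust these until the sheath survives insertion but opens with a gentle tug.

In surgery, I will load the graft with its deep end nearest the tip, fit a sterile sheath, open the dura, and descend fully. With the needle clamped, I will pull the sheath up until the tip breaks through, then withdraw both over the stationary plunger.

The track will be wider, and the evidence is only qualitative. I should first compare cleared, thick slabs collected immediately after implantation with my culture images.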